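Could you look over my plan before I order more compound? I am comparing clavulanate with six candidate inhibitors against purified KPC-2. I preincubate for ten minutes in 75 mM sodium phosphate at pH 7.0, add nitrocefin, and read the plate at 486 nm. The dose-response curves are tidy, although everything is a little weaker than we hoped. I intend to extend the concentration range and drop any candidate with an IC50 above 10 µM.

Change the buffer before dropping anything. Phosphate is a competitive inhibitor of KPC-2 (Ki about 7 mM), so your assay can push IC50 values and Km up severalfold while still producing tidy curves.

Remeasure the nitrocefin Km and all seven inhibitors in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0, keeping your preincubation time. To confirm the cause, run substrate curves in 10 to 100 mM phosphate, matching ionic strength with NaCl. A growing Km with unchanged kcat signals competition. Apply your cutoff to the HEPES results.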